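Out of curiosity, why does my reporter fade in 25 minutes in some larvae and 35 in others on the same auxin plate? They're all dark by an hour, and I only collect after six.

That's normal variation between animals, and most likely reflects small differences in how quickly they take up auxin and how much TIR1 and reporter they contain. A larva that is feeding steadily may get its dose sooner than one that pauses after transfer or has stopped pumping for a molt. Size and stage also affect depletion speed.

Some of the spread comes from judging when a worm looks dark. If the reporter's half-life on auxin is ten minutes, for example, an animal that starts twice as bright will take ten minutes longer to disappear, even though both degrade it at exactly the same fractional rate.

For your collection, it makes no practical difference. Every animal has been dark for at least five hours by then, so I'd keep the protocol as it is.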